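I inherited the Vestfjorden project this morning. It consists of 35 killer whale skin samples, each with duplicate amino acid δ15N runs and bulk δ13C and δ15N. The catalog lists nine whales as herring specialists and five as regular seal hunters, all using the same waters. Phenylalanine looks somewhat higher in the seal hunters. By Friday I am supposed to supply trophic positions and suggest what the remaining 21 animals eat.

The higher phenylalanine in whales sharing the same waters catches my attention. It is supposed to track the base of the food web, but here it may be rising with diet. That would help compress Glu − Phe, and I know the textbook equation built on that gap leaves killer whales around two levels short. I'll regress phenylalanine plus lysine against both bulk isotopes. Strong fits would suggest separate baselines, and weak fits would incline me toward trophic enrichment.

Proline seems the better partner, possibly because it is plentiful in skin and less affected by diet quality. Once I have found the peak size where duplicates drift apart and removed everything smaller, I'll use TP = 1 + (Pro − Phe − 3.1)/4.5.

My fourteen cataloged feeders go first. Their targets are one plus their diet-weighted prey TP, so putting herring at 2.7 implies 3.7 for the specialists. I expect believable numbers from Norwegian killer whale skin, but the evidence is observational, labs have had uneven success, and the formula can reverse the order of species. A bad miss means I won't rely on it.

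If it holds, all 35 get the same enrichment factor, since choosing factors by presumed diet would be circular. I'll rerun with 5.5‰ just to gauge sensitivity, as that figure was fitted to fish-eaters in hindsight.

My error bars will be SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, with our analytical SDs as sPro and sPhe. That means about 1.5 levels at TP 4, largely shared among these samples. I can compare them with each other, but I'll leave teeth and other populations out.

Occasional seal-eating could hide from both TP and Glu − Phe, and I can't lean on threonine in skin. I'll build a complete-linkage tree from Euclidean distances on untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser, letting the known whales label the branches. Friday's summary must call the positions estimates and the assignments tentative, covering recent months only.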